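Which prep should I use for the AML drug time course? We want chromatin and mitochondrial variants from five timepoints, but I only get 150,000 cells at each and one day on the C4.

Assuming you mean the DNBelab C4, use whole cells fixed in cold methanol. Isolating nuclei discards most mtDNA, and the formaldehyde used for 10x mtscATAC-seq gives poorer mtDNA recovery and TSS enrichment on C4, possibly because crosslinks obstruct PCR in the droplets. Cryopreserve each timepoint in 90% FBS with 10% DMSO, then process all five together as separate libraries.

Thaw gently, wash and fix in 1 mL precooled absolute methanol for 10 minutes on ice. Spin at 300 × g for five minutes at 4°C and wash in cold PBS. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris pH 7.5, 10 mM NaCl, 3 mM magnesium chloride, 0.1% NP-40 and 1% BSA, then wash three times without NP-40 at 400 × g and tagment. Omit Tween and digitonin from lysis and washes to retain mtDNA.

Budget for losing half your cells, and use low-bind tubes and a swinging-bucket rotor. Sort live cells before fixing if viability is below about 80%. Aim to recover 5,000 per timepoint, starting at 50,000 read pairs each and topping up to at least 20× mitochondrial coverage and several thousand unique nuclear fragments. Half or more of the reads may be mitochondrial.

Yield varies with cell type, so rehearse on 150,000 spare frozen cells, checking recovery, mitochondrial share and TSS enrichment with a bulk ATAC readout. That won't test droplet chemistry, so try to add one sample to someone's earlier run. If fixation fails, use 10x with formaldehyde, or run standard C4 nuclei with bulk mtDNA sequencing, which loses the per-cell link. Save 10,000 cells per timepoint for that purpose.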